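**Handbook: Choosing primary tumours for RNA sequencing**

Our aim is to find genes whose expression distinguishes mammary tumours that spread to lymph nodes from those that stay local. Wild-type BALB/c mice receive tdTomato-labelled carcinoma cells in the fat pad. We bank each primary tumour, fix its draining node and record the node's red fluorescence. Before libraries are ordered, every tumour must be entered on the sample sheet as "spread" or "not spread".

Do not assign these labels from fluorescence alone. Follicular dendritic cells (FDCs) in the node retain tumour-derived tdTomato whether or not metastasis has occurred. Counting them puts non-spreading tumours in the "spread" group and dilutes the expression differences you want. Deeper sequencing cannot repair this.

1. **Use mice collected at matched primary size.** Record tumour weight and days since implantation. Otherwise, the gene list may reflect growth as much as spread.
2. **Cryosection at least three separated levels per fixed node.** Sample throughout if one small deposit would change the label.
3. **Stain for CD21/35 and IgD, alongside DAPI and native tdTomato.** CD21/35 identifies FDCs and IgD outlines their follicles. This step matters most, because FDCs are CD45-negative, have large nuclei and form networks, so they pass both leukocyte exclusion and a cluster requirement.
4. **Stain adjacent sections for CD169 and LYVE-1.** These identify sinus macrophages, which ingest tumour material, and lymphatics.
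5. **Exclude transferred reporter.** Remove reticular signal following CD21/35-bright networks and puncta within macrophages.
6. **Count blinded.** Accept only intact, nucleated cells with reporter-filled cytoplasm that lack these markers. Use confocal z-stacks near follicles. Do not reject podoplanin-positive cells, since metastatic cells can acquire this marker.
7. **Label each mouse using a prespecified cutoff.** For a continuous measure, percentage burden is 100 × summed confirmed tumour area / summed node area.
8. **Audit before ordering libraries.** Measure FDC-associated reporter area separately and re-examine positives with only follicular signal. Nodes draining a poorly metastatic labelled tumour show what transferred reporter looks like, which tumour-naive nodes cannot. Neither enlargement nor germinal centres justify a "spread" label.

This approach rests on one tdTomato mammary model, and its false-positive rate and best section spacing are unknown. Cut further levels from some negative nodes to check that their labels hold.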